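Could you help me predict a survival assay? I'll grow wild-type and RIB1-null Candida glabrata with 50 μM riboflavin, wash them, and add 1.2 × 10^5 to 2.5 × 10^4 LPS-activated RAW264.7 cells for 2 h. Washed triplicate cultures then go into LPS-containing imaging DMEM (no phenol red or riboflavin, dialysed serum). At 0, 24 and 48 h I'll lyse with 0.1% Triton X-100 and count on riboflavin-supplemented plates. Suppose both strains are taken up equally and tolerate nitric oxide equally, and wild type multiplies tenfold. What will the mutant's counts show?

I first ask what separates these strains besides nitric oxide tolerance. RIB1 encodes GTP cyclohydrolase II, the first enzyme of riboflavin synthesis, so the mutant needs an outside supply. Both strains get the same medium, but its effect doesn't cancel, because only wild type can make the missing vitamin.

Could stored or host flavin cover the gap? Tenfold growth takes a little over three doublings. Reserves from the 50 μM preculture might support roughly one or two, but they dilute with each division. The macrophages are also without riboflavin, their flavins are largely protein-bound, and dialysed serum supplies little. I doubt enough reaches the phagosome for sustained growth. Supplemented plates will recover starved survivors, but cannot restore missed divisions.

I therefore expect similar counts at 0 h, with the mutant falling behind by 24 h and ending well below wild type at 48 h. It will probably stay near its starting count or rise modestly, and could decline if killing continues while growth stalls. That would resemble nitric oxide sensitivity despite equal tolerance. To separate the two, I would add riboflavin during infection, grow both strains in the imaging medium without macrophages, and test whether the gap persists with an iNOS inhibitor.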